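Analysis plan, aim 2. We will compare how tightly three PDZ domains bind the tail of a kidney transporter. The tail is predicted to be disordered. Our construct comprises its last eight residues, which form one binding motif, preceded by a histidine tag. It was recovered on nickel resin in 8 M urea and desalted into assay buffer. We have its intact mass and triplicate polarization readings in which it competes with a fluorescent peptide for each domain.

Fit the competition curves from the existing preparation, using the probe dissociation constant, Kd, measured for each batch of PDZ domain. Each domain may hold the probe with a different strength, so the midpoints of the curves alone cannot rank them.

Urea would be a concern if the fragment bound through two separated motifs that local structure had to position together. Such structure may fail to return after desalting, leaving one motif bound and the other mostly disengaged. This construct has a single motif of eight residues, which takes its bound shape on entering the groove. There is no arrangement between motifs to lose, so no natively purified batch is needed.

Convert each reading to bound probe, B, using the anisotropies of free and saturated probe. With total domain P, probe L and tail C, calculate free domain as R = Kd × B/(L − B) and bound tail as X = P − B − R. The competition constant is Kc = R × (C − X)/X. Report one fitted Kc per domain, with its confidence interval, as the affinity of the tail.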